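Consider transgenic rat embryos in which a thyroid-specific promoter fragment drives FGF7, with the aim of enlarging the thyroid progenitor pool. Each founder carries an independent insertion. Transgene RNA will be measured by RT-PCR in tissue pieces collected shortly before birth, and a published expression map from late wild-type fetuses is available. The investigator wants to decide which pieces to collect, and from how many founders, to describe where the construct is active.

The customary choice follows the map, which wrongly assumes that the cargo cannot change which cells remain. Late signal is roughly the number of early expressing cells, multiplied by the fraction staying active, their expansion, and output per cell. In a transiently expressing organ, that fraction normally approaches zero. A progenitor-maintaining cargo can raise both it and the expansion.

This is the inferred reason that Pdx1-driven FGF10 malforms mouse lung in roughly half of founders, sometimes within one lobe. For the rat construct it remains a hypothesis.

Candidates therefore need early promoter activity and responsiveness. List foregut relatives bearing the receptor, including lung and thymus, and stain their buds sensitively for the promoter's endogenous product.

Because few cells start the process, expression can be patchy. If one of k lobes is involved, a random lobe finds it with probability 1/k. Hence assay every lobe separately, localize transcripts by in situ hybridization at several levels, and use nontransgenic littermates as negatives.

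Finally, n founders all miss an effect of frequency p with probability (1 − p)^n. Five give about 97% detection if p is one half, and rarer effects require more.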